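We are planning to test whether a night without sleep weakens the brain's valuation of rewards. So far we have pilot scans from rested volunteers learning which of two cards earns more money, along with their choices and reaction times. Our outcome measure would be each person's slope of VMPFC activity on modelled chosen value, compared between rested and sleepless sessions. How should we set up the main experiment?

In learning tasks, chosen value and confidence rise together, and VMPFC activity correlates with both. A flatter slope after sleep loss could therefore reflect altered confidence signalling, which your reaction times cannot rule out.

In both sessions, have volunteers rate every choice's chance of being correct before feedback. Put rating and chosen value into a single GLM as cue modulators, each z-scored per person and run, without orthogonalisation. Then test how sleep loss changes each coefficient. Only a drop in the adjusted value coefficient supports weakened valuation. Check the predictors' correlation, since strong overlap makes both estimates imprecise.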